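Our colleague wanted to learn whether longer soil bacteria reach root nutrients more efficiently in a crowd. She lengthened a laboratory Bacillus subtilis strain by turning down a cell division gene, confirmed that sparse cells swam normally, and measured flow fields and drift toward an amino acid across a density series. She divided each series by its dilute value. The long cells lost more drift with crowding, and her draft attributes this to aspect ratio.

The attribution is premature, because nothing here shows that the cells stayed separate. In E. coli, elongation with cephalexin can markedly increase aggregation through Antigen 43. Whether genetic elongation does anything similar in her Bacillus is unknown, so it needs its own test. Her controls cannot answer the question. Sticking requires encounters, so it is scarcely visible in sparse samples and survives division by a dilute value.

She should hold both cultures at the highest density for the longest recording time and compare them by microscopy. If both remain dispersed, no deletion is needed. If they clump, she should identify the adhesive factor and remove it at both lengths. The E. coli remedy, deleting flu, does not transfer directly to this species. Her mutant should match its parent's collective motion and chemotaxis at normal length, and swim normally without aggregating when elongated.

She can then divide drift by the motile fraction and the squared swimming speed measured at each density, normalize to the dilute value, and compare equal volume fractions.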